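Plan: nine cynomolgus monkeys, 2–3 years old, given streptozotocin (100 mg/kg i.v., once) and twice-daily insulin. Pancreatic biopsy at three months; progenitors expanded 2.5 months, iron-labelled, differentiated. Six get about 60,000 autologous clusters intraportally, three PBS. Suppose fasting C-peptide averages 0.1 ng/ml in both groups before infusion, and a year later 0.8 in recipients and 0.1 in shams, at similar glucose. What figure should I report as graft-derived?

Circulating C-peptide does not identify its source, and an autologous graft makes the same peptide as the pancreas. The graft's share must therefore come from the comparison between groups. Recipients rose by 0.7 ng/ml and shams by zero, and injected insulin contributes no C-peptide to either.

The main alternative is recovery of native islets, which deserves thought in young animals followed for so long. To explain the result, however, native output would have to rise about eightfold in recipients while staying flat in shams of the same age, streptozotocin exposure and biopsy history. A dose of 100 mg/kg generally produces lasting diabetes in cynomolgus monkeys. These animals were still at 0.1 ng/ml some five and a half months after dosing, and the shams remained there for another year. Spontaneous regeneration is therefore unlikely to contribute appreciably.

A subtler possibility is that the graft helps the pancreas recover by relieving metabolic stress, which shams would not capture. Yet both groups received insulin, glucose was similar at sampling, and little native beta-cell function remained to be rescued. Even a doubling of native output in recipients alone would only move the estimate from 0.7 to 0.6 ng/ml. Similar glucose also makes a difference in secretory stimulus an unlikely explanation.

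The figure to report is about 0.7 ng/ml of fasting C-peptide attributable to the graft, calculated as (0.8 − 0.1) − (0.1 − 0.1), with a confidence interval from the individual animals' changes. That is nearly 90% of the recipients' measured 0.8 ng/ml. Insulin staining of liver and pancreas at necropsy would confirm the anatomical source, but the estimate needs no further deduction for regeneration.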